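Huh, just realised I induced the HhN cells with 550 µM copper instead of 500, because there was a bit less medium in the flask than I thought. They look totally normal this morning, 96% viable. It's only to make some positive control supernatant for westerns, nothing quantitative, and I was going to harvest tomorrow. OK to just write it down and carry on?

Yes, write it down and carry on. 550 µM is only 10% over what you intended and well within the usual range for inducing the metallothionein promoter in S2 cells, where 500 to 700 µM is routine. With normal-looking cells at 96% viability, there's no reason to dilute the copper or change the medium.

Harvest tomorrow as planned. Pellet the cells at about 300 g for 5 minutes, then spin the supernatant harder to clear debris. Freeze it in small aliquots at -80 °C, perhaps with a few already heated in sample buffer. Running two or three volumes on the first western will show you how much gives a clear control band without swamping the neighbouring lanes.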